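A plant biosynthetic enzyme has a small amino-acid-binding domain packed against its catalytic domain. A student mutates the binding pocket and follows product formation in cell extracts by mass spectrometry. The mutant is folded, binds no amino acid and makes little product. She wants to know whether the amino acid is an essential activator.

One would ordinarily equate lost activity with lost binding. Yet the measured loss combines two possible effects, an empty pocket and an altered interdomain surface, and both are compatible with folding. Removing ligand from both proteins eliminates the first difference, so any remaining structural difference comes from the mutation. Amide shifts report such differences locally. It follows that she should compare matched, ligand-free ¹H-¹⁵N HSQC spectra of the wild-type and mutant binding domains, mapping changed peaks onto the active structure. Pocket-only changes support her inference, whereas interface changes leave the cause unresolved.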